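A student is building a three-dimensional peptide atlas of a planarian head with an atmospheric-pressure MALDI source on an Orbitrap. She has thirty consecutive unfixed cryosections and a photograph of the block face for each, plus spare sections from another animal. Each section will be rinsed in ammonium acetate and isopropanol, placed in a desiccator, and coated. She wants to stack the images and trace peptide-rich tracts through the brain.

**What could falsely interrupt a tract?** The rinsed sections can crack during evaporation, probably from capillary stress. Changing the drying rate or the spectrometer does not remove it.

**What should she do instead?** She should load them, still wet, into isopropanol in a critical point dryer, flush with liquid CO₂, exceed 1200 psi and 31 °C for 4 min, and release the pressure slowly with the chamber warm. This avoids a receding meniscus.

**How can she verify the benefit?** It has not been quantified, so she should photograph spares before and after, and confirm that known neuropeptides remain in the ganglia.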